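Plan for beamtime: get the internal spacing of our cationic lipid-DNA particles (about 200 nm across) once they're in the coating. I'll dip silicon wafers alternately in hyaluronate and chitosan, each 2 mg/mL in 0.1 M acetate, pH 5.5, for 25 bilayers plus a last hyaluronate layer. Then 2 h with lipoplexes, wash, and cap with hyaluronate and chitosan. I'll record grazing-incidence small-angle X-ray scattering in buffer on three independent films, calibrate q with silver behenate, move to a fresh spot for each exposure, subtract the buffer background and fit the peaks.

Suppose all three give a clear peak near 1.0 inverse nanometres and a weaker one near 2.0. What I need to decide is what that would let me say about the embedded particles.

Following the particles into the film, the main chance for change comes on contact with hyaluronate, which could displace DNA and form its own complex with the lipid. To change your reading, that exchange would have to replace most of the ordered material. DNA has a much higher charge density and is sandwiched between bilayers, so I would expect mainly surface binding. The chitosan cap likewise has little access to that DNA.

Washing removes loose particles, and any that spread or lose order contribute little to the peaks. You are therefore measuring the retained, ordered fraction, which limits claims about yield but does not bias the conversion to spacing. Buffer subtraction also leaves the polymer scattering in, but these swollen, interpenetrating layers are very unlikely to produce a clear pair of harmonics.

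You could say that the embedded lipoplex material has lamellar order with a repeat of about 6.3 nm, from 2π/q. The 1:2 ratio supports that assignment, and the distance fits a roughly 4 nm bilayer plus a hydrated DNA layer. It would not establish that the particles remain 200 nm across or that all survive. To say the spacing is unchanged by embedding, measure the starting suspension in the same buffer.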